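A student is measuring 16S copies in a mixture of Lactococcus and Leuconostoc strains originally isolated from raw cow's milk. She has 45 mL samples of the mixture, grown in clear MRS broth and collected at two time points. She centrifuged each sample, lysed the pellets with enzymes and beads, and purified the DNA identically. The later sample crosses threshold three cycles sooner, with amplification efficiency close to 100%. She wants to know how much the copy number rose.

A Ct arises when N starting copies, multiplied by (1 + E) each cycle at efficiency E, reach a threshold T. Thus N = T/(1 + E)^Ct, and two extracts differ by (1 + E)^ΔCt.

That ratio describes the samples provided preparation affects both equally. In raw milk undergoing host depletion, spinning before adding EDTA clots casein into the pellet and reduces signal. These cells grew in clear broth, which has no casein micelles, so direct centrifugation was appropriate. The ordinary calculation stands, and copy number rose about 2³, or eightfold.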